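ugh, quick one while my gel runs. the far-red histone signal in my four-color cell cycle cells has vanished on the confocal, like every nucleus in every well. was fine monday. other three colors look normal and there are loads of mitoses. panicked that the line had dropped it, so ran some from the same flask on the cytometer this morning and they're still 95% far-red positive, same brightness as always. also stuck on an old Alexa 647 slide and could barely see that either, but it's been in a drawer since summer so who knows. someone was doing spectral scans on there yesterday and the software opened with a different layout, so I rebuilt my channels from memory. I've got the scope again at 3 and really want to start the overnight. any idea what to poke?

My bet is the rebuilt far-red channel, or a light-path setting left over from the spectral scans. The cytometer says your cells are fine, and the dim slide also points to the scope.

The quickest fix is to open Monday's raw image and hit Reuse or Apply Settings. If that fails, put on a bright far-red sample and check these in order:

- Make sure Monday's laser line (probably 594, 633 or 640 nm) is on, with power above zero.
- Check that the main dichroic matches that line and no stray filter is in the path.
- Match the emission window to Monday's metadata, typically about 650 to 720 nm. Spectral scans can leave a very narrow band.
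- Confirm the right detector is active, with normal gain, pinhole and display range.

Still dark? Scan with only that laser and the transmitted-light detector. No image, when other lines give one, suggests the laser or shutter, so restart and call the facility manager. If you get an image, try sending far-red to another detector.

Message yesterday's user now to ask what they changed. If it isn't fixed at 3, run the overnight with three colors plus transmitted light, provided you can track without the histone.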